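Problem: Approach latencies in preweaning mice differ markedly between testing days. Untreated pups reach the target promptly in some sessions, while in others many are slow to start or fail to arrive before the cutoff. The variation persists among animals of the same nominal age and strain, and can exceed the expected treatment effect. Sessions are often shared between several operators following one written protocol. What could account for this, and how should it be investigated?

The likeliest explanation is that operators prepare the apparatus or pups differently in ways the protocol leaves open. Check these in order:

1. Familiar odour may vary. Pups around two weeks old can freeze in a thoroughly cleaned arena, even with their mother as the target, but move readily where it smells of home. Standardise cleaning, drying and time since cage change, and give every pup a new, evenly spread portion of the same bedding mixture. Start with 30 cc of soiled bedding from its own cage per 100 cc of clean corncob, and check that untreated pups move off.
2. Pups may be cold. Keep the measured floor temperature near 30 °C and the holding box at 32 to 34 °C.
3. Separation and handling may differ. Fix the waiting time, transfer method, starting orientation and time of day.
4. Litter may be masquerading as day. Check births twice daily, and record weight and eye opening.

Start by plotting existing latencies against operator, litter and test order. Slow first pups suggest odour accumulation, whereas slow final pups suggest cooling or prolonged separation. Then watch each operator set up, and have two test halves of the same litters on one day. If the difference follows the operator, swap one step at a time. Rescoring videos blind will expose timing differences.

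Should variation persist, use one operator and a shorter approach. Always balance treatments within litter and session, include both in the analysis, and treat failures to arrive as censored observations.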